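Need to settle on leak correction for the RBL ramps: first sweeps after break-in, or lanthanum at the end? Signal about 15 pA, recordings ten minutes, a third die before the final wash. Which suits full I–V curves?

Use the first sweeps after break-in. Assuming this is CRAC current developing with store depletion, they give you a leak template for every cell, whereas lanthanum would cost you a third of your recordings and select for the hardiest cells. Lanthanum can also reduce leak and other conductances, distorting the subtracted I–V.

Ramp every two seconds and average three to five sweeps once capacitance compensation has settled but before the current develops. Passive depletion with EGTA or BAPTA usually leaves enough time. With IP3 you may get only two or three clean sweeps. Subtract that template from an average of five to ten sweeps early in the plateau.

The weakness is leak drift: a seal falling from 10 to 7 GΩ adds about 4 pA at −100 mV, over a quarter of your signal. Expect inward rectification and reversal beyond about +40 mV, and reject cells that gain a linear component reversing near zero. RBL cells also develop TRPM7 current, which early subtraction will not remove, so include at least 3 mM free internal magnesium.

In cells that survive, add 10 to 20 µM lanthanum in a bath free of phosphate and bicarbonate as a cross-check, without pooling the two corrections. Make it your main method only if the current is already active at break-in, as after thapsigargin pretreatment, and then apply it as soon as you have a plateau.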